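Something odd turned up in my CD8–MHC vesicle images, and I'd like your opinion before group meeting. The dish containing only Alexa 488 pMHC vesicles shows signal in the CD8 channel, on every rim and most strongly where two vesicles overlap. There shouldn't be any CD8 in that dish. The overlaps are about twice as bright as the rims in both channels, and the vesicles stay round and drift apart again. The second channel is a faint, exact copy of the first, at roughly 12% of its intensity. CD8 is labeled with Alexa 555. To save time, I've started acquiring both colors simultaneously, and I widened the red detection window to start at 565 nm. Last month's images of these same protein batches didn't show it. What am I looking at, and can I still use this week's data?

You're seeing Alexa 488 bleed-through. Its emission tail extends past 565 nm, and simultaneous acquisition sends it into your widened red window. The doubled overlaps are just two membranes adding up, with no sign of adhesion.

This week's data are probably usable if nothing is saturated:

- Measure the background-subtracted red/green ratio in your pMHC-only dish at identical settings.
- Subtract that fraction of green (about 0.12) from each background-subtracted red image. The control should go blank.
- Check a CD8-only dish for spillover the other way.

Reacquire anything where CD8 is faint compared with the correction, because bleed-through mimics recruitment. From now on, use last month's window and line-sequential scanning, which keeps drifting vesicles aligned. For group meeting, show the control before and after correction.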